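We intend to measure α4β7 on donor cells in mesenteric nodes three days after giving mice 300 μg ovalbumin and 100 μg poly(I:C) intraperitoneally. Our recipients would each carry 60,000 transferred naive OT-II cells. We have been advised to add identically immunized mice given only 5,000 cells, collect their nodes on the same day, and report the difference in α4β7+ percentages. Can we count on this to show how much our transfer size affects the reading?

Yes. It measures how far your transfer raises the day 3 node percentage above that of a 5,000-cell transfer, as follows from how the readings arise.

Let B be the mean percentage this immunization produces with 5,000 cells. A low-dose mouse reads B plus its individual variation. Transfers of 50,000–200,000 cells raise the early fraction, so a mouse given 60,000 reads B + E plus its own variation, where E is the excess due to dose.

Your original group supplies only the sum B + E, however many mice you use. The added group supplies B. Therefore:

Estimated E = mean at 60,000 − mean at 5,000.

The groups are independent, so the standard error is √(SE₁² + SE₂²), using the standard errors of the two means. Multiply it by the Welch t value to get the confidence interval's half-width.

B cancels only when immunization and harvest day match. That day must be your day 3, since E has faded by day 5. The subtraction quantifies the dose effect without settling which dose is closer to a natural response.

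Add the group, and report E with its interval and both transfer sizes.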